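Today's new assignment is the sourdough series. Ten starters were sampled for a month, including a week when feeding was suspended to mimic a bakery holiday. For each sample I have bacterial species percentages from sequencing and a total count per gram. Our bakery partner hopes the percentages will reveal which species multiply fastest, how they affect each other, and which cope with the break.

Before anything else, I'll compute the variance of count divided by mean count. Anything near or beyond 1 means I shouldn't interpret growth rates from a log-ratio Lotka-Volterra fit. Simply modelling percentages ignores load, and although load scales only the interaction term, growth is what can stop matching an absolute fit altogether. Interactions usually match tolerably, and the holiday effect should match most closely.

That pattern isn't established for sourdough. I'll verify it by also fitting proportions times scaled counts, subtracting the reference species' parameters, and correlating growth, interactions and holiday effects separately.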